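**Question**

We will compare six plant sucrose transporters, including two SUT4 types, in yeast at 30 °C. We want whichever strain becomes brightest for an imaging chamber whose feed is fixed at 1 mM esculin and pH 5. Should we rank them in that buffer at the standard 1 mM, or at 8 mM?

**Best answer**

One dose for unequal responders can mislead, because those needing more may appear incapable. Working SUT4 can read as background at 1 mM esculin, probably through low occupancy, although reports are mixed.

That error requires you to infer something beyond the dose tested, such as inactivity. You only need brightness at your chamber's concentration. A strain that stays dark there is unsuitable, whatever it could do with more.

Use 1 mM at pH 5. Incubate for your intended loading time, wash twice and divide fluorescence by OD600. Check each strain against the usual empty-vector control, and take the one that is reproducibly brightest.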